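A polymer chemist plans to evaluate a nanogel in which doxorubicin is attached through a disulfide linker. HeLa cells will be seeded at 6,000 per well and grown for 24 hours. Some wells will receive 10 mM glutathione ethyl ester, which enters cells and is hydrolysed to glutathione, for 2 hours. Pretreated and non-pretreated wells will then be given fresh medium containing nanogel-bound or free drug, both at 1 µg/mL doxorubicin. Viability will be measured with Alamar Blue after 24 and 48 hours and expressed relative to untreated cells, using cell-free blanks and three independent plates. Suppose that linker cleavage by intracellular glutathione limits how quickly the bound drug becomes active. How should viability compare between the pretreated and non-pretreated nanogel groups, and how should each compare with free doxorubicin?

Doxorubicin tethered to a nanogel has little access to nuclear DNA and topoisomerase II. The particle must enter the cell, and thiols must cleave the disulfide before the drug can act. Glutathione ethyl ester raises intracellular glutathione and so speeds this cleavage. Free doxorubicin crosses membranes directly and needs no release step.

Since cleavage is rate-limiting, pretreated cells should receive active drug sooner and have lower viability than non-pretreated cells given the same nanogel. Free doxorubicin, at about 1.8 µM, should generally give the lowest viability because the whole dose is available immediately. The expected order, from highest viability to lowest, is nanogel alone, nanogel after pretreatment, and free drug. Pretreatment should move the nanogel result towards that of free doxorubicin, although the exact percentages cannot be predicted.

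One might wonder whether 10 mM ester could reduce growth by itself and mimic faster release. It would have to cause a lasting loss of cells or metabolic activity, which is unlikely after a two-hour exposure to a generally well-tolerated glutathione precursor. The medium is then replaced, which also removes extracellular thiol that could cleave the linker outside the cells or reduce the Alamar Blue. If anything, extra glutathione tends to protect against doxorubicin, which would work against the predicted difference. The design also contains a check, because a general effect on growth would appear between the two free-drug groups. These should be similar, with perhaps slightly higher viability after pretreatment.

Viability should fall further between 24 and 48 hours in all drug-treated groups. The gaps may narrow by 48 hours as normal cellular glutathione releases more drug and the added glutathione turns over. Greater killing by the nanogel after pretreatment, with no matching increase for free drug, would support glutathione-triggered release.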